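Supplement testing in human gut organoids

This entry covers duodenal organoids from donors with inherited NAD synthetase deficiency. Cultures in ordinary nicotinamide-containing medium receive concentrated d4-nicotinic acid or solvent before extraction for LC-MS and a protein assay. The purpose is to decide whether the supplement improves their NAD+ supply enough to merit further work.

1. Quantify NAD+ M+0 through M+4 per milligram of protein, correcting for natural abundance. Counting only deuterated molecules can miss synthesis, because BST1 can substitute ordinary nicotinamide for the labeled base of nicotinic acid riboside.
2. Subtract solvent means from supplemented means for total and M+0 NAD+, with confidence intervals. Judge the supplement by the total gain.
3. If that gain is unlabeled, look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside. These support exchange, which needs checking here because the limited evidence comes from mice.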